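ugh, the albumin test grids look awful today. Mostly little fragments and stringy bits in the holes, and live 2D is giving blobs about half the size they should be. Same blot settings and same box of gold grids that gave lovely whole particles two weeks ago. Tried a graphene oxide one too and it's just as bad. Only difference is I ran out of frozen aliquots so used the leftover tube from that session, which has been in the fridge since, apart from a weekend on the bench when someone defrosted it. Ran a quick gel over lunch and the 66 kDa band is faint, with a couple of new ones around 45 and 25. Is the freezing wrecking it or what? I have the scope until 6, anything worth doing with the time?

It's the tube, and the freezing is almost certainly fine. Your gel shows that the albumin was already in pieces before it reached a grid, most likely from microbial or trace protease activity during the warm weekend and two weeks of storage. That also explains the half-size classes and why graphene oxide didn't help. Stop collecting on these grids, and keep your blot settings as they are.

You can probably still get good data by 6:

- If any grids from two weeks ago are still in nitrogen, load one now. It gets you collecting and confirms that the scope and live processing are behaving.
- Meanwhile, borrow BSA powder or an unopened standard ampoule, which nearly any biochemistry lab will have. Avoid enzyme-buffer stocks containing glycerol. Dissolve the powder gently at about 10 mg/mL in fresh, filtered buffer, spin for 10 minutes at top speed in a cold microfuge, and dilute to your usual concentration. For BSA, 1 mg/mL has an A280 of about 0.67.
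- Freeze three or four gold grids with your usual settings, including one at half and one at double the concentration. Allow about 90 minutes from powder to loading. Skip SEC today if time is tight, and expect a few dimers.
- Run the new stock beside the old on a gel while you load, then collect 200 to 300 movies for live 2D. You want a strong 66 kDa band and heart-shaped particles about 8 nm across. Only if the band is clean and the particles still look broken would I revisit the grid preparation.

If you can't find albumin in time, apoferritin will test the freezing and the scope, or you could offer the remaining hours to someone with grids ready. I wouldn't try rescuing the old tube, since nicked albumin can run with intact protein on SEC.

Before you leave, snap-freeze the new stock in 10 to 20 µL single-use aliquots and bin the leftover.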